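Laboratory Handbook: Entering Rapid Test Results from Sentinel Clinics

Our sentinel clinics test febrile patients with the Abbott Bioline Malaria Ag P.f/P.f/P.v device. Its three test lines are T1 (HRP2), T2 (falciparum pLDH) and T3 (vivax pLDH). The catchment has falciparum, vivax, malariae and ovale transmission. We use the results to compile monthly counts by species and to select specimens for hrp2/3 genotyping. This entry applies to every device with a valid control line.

The essential rule is that T2 by itself never receives a falciparum code, even temporarily. Malariae and ovale appear to give exactly this result most of the time.

1. Write down each line individually, and collect a dried blood spot before treatment. A combined "Pf positive" entry loses the pattern, and the spot allows later identification.

2. Enter T2 by itself as "malaria positive, species unresolved". Count it towards total malaria only. Assigning it to falciparum would overstate both that species and suspected deletions while concealing the others.

3. Enter T1, with or without T2, as falciparum, and T3 by itself as vivax. The cross-reaction does not appear to involve T1 or T3. Mixed infection is still possible, and a negative device can miss malariae or ovale.

4. Disregard intensity when assigning species, because malariae can produce a darker T2 than much denser falciparum.

5. Ensure that unresolved patients are treated promptly under national guidelines. The regimen must cover falciparum, which has not been ruled out.

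6. Identify unresolved specimens by four-species PCR or expert microscopy. Genotype hrp2/3 only after PCR confirms falciparum, since the other species lack these genes anyway. Recall ovale patients for assessment, because dormant liver stages can cause relapse.

7. Cross-tabulate line patterns and PCR species, including specimens with other patterns. This rule rests on limited evidence, especially for ovale, and results elsewhere are inconsistent. Low-density infections may behave differently, and any other product needs its own validation.

8. Work out T2 specificity for each non-falciparum species as the fraction of its single-species infections with no T2. A pooled figure lets good performance against vivax mask poor performance against malariae. WHO panel scores based on falciparum and vivax cannot expose this either.

9. When confirmation is outstanding at month end, report falciparum positivity first without and then with unresolved cases, so that readers can see how much depends on them.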